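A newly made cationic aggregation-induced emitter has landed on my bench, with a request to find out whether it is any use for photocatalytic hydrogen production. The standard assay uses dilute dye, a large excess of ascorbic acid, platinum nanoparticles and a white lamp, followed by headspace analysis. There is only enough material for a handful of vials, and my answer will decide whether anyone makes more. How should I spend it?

I should spend the first portion on a matched pair, with and without sodium iodide. Both vials get the working dye concentration in the real donor solution, with platinum. One receives 25 µL of 1 M NaI per mL of final mixture, giving 25 mM, and the other receives that volume of water. I'll compare their ultraviolet glow and scattering, purge them, and measure hydrogen under the lamp.

It would be easy to suppose that so much donor must force the dye out of solution. Yet a cationic distyrylanthracene iodide salt stays dissolved at 0.1 mM in 1 M ascorbic acid and looks useless until iodide assembles it. Whether my compound shares that behaviour is what the pair will test.

I'll begin without annealing, which badly hurts the distyrylanthracene, though another dye might merit a comparison later. If iodide improves output, it stays. If it doesn't, it goes, and a dim, clear sample then gets a trial with hexafluorophosphate, concentrated NaCl or more dye. I will recommend abandoning the compound only if it fails while aggregated in the assay mixture.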